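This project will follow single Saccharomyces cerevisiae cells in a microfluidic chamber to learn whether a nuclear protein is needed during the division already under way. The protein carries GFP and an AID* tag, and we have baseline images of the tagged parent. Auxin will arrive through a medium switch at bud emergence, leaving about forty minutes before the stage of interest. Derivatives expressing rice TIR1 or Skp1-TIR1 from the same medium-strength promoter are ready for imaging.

The primary analysis will use plain TIR1. The fusion might seem faster, because tethering should aid ligase assembly and improves depletion in fission yeast. In budding yeast, however, it can weaken degradation. We will budget roughly twenty minutes for nuclear clearance with plain TIR1 and two hours with the fusion. Cells carrying the fusion could therefore divide on residual protein and make it look dispensable.

Plain TIR1 may remove about a third of the target before treatment, whereas the fusion largely preserves it. Using background-subtracted nuclear intensity F without auxin, we will calculate leak = 1 − F(receptor)/F(no receptor), with the tagged parent as the denominator. We will also compare untreated division timing with that of untagged cells.

After switching to 1 mM of the auxin NAA, we will image every three minutes and plot F(t)/F(0). The parent will receive identical treatment to reveal bleaching and signal changes caused by NAA itself.

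The expected timings rest on limited reporter evidence, so we will test both receptors. We will adopt the fusion only if it also clears the target within forty minutes.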